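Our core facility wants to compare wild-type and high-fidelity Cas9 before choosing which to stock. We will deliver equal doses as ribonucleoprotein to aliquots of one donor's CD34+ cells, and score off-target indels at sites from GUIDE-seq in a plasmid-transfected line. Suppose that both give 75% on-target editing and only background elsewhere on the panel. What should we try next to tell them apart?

People will suggest inactive protein, but 75% editing disposes of that. Consider instead that your scoring positions are chosen outside the system being scored. Two treatments will tie on any test that omits the places where they differ, and an imported test may do just that.

Your cell line may not reveal where wild-type Cas9 strays in progenitors. Tagging misses some rare cuts, and site preferences can shift, possibly with chromatin, repair and delivery. You might wrongly decide that higher fidelity buys nothing.

Widen the panel first. Sites found by homology alone can be edited in these cells despite uniformly negative GUIDE-seq hits, though nobody can promise that for your guide. Collect COSMID matches with up to three mismatches in the 19 bases next to the PAM, add your existing sites, and deep-sequence the lot in both treatments and a mock. Confirm weak positives in another donor, then compare the enzymes at those sites.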